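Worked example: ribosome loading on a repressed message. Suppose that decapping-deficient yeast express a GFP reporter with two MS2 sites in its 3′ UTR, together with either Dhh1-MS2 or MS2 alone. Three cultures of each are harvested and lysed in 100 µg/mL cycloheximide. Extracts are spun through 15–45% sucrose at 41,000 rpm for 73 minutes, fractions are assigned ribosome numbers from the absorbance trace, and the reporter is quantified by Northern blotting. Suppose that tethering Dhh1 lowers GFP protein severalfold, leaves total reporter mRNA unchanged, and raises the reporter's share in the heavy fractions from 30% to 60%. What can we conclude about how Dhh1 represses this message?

Assigning ribosome numbers from an absorbance trace works for ordinary messages because ribosomes supply most of their sedimenting mass. A Dhh1-bound message might break that assumption, since Dhh1 promotes processing bodies and decapping defects enlarge them.

To explain this shift, however, ribosome-free particles would have to carry an extra 30% of the reporter, survive lysis and dilution without crosslinking, and sediment at a few hundred S. A few tethered proteins add far too little mass, whereas intact processing bodies would mostly be lost on clearing or pellet. Intermediate assemblies remain possible, but are less likely than ribosomes if the signal follows the polysome peaks. Cycloheximide can add some loading during harvest, but both strains receive it, and it would hardly favour a message that initiates poorly.

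Unchanged mRNA excludes decay as the cause of the lower protein output, and a simple initiation block would move the reporter into lighter fractions. The best reading is therefore that tethered Dhh1 represses at a step after initiation, with ribosomes accumulating because they move or leave more slowly. The data do not separate elongation from termination, or show that untethered Dhh1 acts likewise. Recovering the reporter with affinity-purified ribosomes would confirm the loading directly.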